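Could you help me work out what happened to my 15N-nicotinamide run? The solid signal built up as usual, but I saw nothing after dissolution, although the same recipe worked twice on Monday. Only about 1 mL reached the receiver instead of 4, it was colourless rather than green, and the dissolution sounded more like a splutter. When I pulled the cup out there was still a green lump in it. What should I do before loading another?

The hot solvent almost certainly failed to reach the sample properly. The green lump is your sample, radical included, and the colourless liquid was solvent that picked up almost none of it. With a normal build-up, there's no reason to change the recipe.

There are three likely causes, in this order:

- The wand may not have sealed on the cup, letting solvent escape. Look for a cracked or distorted cup, a damaged seal or ice on the mating surfaces, and replace anything doubtful.
- A line may have been partly frozen or kinked. Water left from the last run freezes quickly in the cold, so warm the wand, blow it dry with helium and keep the time between lowering and firing short.
- The solvent may have been underfilled, too cool or short of drive gas. Compare the fill, temperature and pressure with Monday's, and check the cylinder and valve.

Finding the missing 3 mL is the quickest way to separate these. Once the boiler is cool and depressurized, see what is left in it. Retained solvent suggests a blockage, a sticking valve or poor drive pressure, while an empty boiler suggests a leak or underfill.

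If it leaked, there is probably ice in the cryostat. Check that an empty cup travels freely to its usual depth and that the base temperature and pressure are normal. If not, don't force anything, and have the insert warmed and dried by the usual procedure.

Then fire a shielded blank outside the cryostat with a new cup, and weigh what arrives. Once you get your usual volume, dry everything and do a cold run with a dyed glycerol/water bead of the same size. If that leaves the cup clean, load the real sample. If blanks still splutter, have the valve and seals serviced.

Keep the lump in the freezer, because the labelled nicotinamide should be recoverable, although it may have picked up water.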